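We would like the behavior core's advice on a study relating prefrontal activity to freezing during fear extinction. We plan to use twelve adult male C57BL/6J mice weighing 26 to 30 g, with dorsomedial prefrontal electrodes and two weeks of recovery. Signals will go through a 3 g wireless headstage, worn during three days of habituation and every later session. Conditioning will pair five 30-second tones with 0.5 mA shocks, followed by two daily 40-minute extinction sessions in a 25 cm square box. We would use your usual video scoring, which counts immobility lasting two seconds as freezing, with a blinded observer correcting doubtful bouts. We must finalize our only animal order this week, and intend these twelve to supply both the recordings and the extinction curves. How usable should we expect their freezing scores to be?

I'll start with what looks sound. C57BL/6J males generally condition well to five 0.5 mA pairings, two weeks is reasonable recovery, and a wireless system leaves no swinging cable to confuse the video.

The two-second rule, though, equates stillness with fear, which works for an unburdened mouse that would otherwise explore. These mice will carry between 3/30 = 10% and 3/26 = 11.5% of their body weight on their heads, before counting electrodes and cement. Over 40 minutes in a small, increasingly familiar box, they may tire and rest.

Would habituation prevent that? Three days should reduce novelty, but I can't assume it removes fatigue. The blinded observer could catch obvious slumping, yet quiet rest can look like freezing, and a perfectly still mouse may never be flagged as doubtful.

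I might hope that an equal load on every mouse would just add a constant. But resting would probably increase through the session as fear declines, flattening the curve and mimicking poor extinction. Subtracting pre-tone immobility helps only partly, since it includes contextual fear and may approach the ceiling. Prefrontal activity also changes with rest and drowsiness, so the error could produce a convincing neural correlate of supposed freezing.

With all twelve wearing the device, nothing would separate load from fear, and you cannot order a comparison group later.

I therefore expect usable scores early in each session, but a substantial risk of inflated scores later. I think that is more likely than not, though its size is uncertain, and I wouldn't rely on these twelve alone for the extinction curves. Add about ten matched mice to this week's order and run them through the same protocol without headstages. Also score one full 40-minute habituation session in both groups before any shock, so that you can lighten or counterbalance the device if the loaded mice already appear to freeze.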